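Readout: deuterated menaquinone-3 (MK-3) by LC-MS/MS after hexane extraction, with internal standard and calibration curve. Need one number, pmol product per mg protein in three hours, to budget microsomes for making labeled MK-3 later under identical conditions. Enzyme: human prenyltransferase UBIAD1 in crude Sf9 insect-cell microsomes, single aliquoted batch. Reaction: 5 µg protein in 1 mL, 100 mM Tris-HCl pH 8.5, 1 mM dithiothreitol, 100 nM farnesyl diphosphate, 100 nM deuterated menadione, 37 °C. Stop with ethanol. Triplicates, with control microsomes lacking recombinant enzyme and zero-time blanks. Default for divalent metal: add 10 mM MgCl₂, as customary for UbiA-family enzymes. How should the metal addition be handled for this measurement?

The customary magnesium addition rests on the way UbiA-family enzymes work: conserved aspartates use the metal to bind the prenyl donor's diphosphate and assist its departure. That chemistry should apply to UBIAD1. Crude microsomes may bring some metal with them, but at 5 µg protein per mL, carryover is not a dependable supply. Neither Tris nor dithiothreitol will appreciably sequester 10 mM magnesium.

Unlike a purified enzyme, however, this preparation contains other activities. Magnesium could stimulate phosphatases or other enzymes that consume farnesyl diphosphate, and there is only 100 pmol per reaction. The customary concentration might therefore give less product than a lower one, and control microsomes would not reveal that loss. The limited substrate also caps the yield at 20,000 pmol per mg, and production may not remain linear for three hours.

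These possibilities would matter for an intrinsic rate, a claim about metal dependence or a maximum yield. The requested number is instead the three-hour yield of one aliquoted batch, used to predict production under identical conditions. Any competing consumption, inhibition or loss of activity will occur in both settings and properly belongs in the budget. A titration might make production cheaper, but is not needed to make the estimate valid.

Magnesium is also unlikely to distort the measurement itself. At pH 8.5, 10 mM is below the level at which its hydroxide precipitates, and the salt should stay out of the hexane extract. The internal standard addresses recovery, while the control microsomes and zero-time blanks address background product.

I recommend adding 10 mM MgCl₂ to the reactions and controls as planned, and using the background-corrected yield to budget the later preparation.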